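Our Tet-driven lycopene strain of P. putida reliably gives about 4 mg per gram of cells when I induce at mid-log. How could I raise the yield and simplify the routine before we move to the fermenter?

I'd first try adding the inducer at inoculation, which removes the timed step and may raise yield by extending production. Compare 0, 25, 100 and 200 ng/ml aTc added at the start against your mid-log routine, in triplicate baffled flasks at 30°C. Measure both mg per gram and mg per litre at 24 and 48 hours, so that poor growth doesn't masquerade as improvement.

Check the zero-aTc flasks closely, because some E. coli Tet cassettes are almost fully on without inducer in P. putida, though this varies between designs and labs. If they match the induced flasks, simply drop the aTc. Delaying production would then need a different or retuned regulator.

If aTc does control production and early induction costs little growth, move to a medium-strength constitutive promoter and integrate the pathway with mini-Tn7. That eliminates light-sensitive aTc and antibiotics, though the lower copy number may need a stronger promoter. If growth suffers or pale colonies appear, keep induction and build biomass first.

For a larger gain, increase precursor supply. Extra dxs, followed by idi, is the usual first move, at moderate expression because the intermediates can be toxic. A heterologous mevalonate pathway can go further but takes more work. Meanwhile, compare glucose with glycerol, and try 25°C during production.

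In the fermenter, start with a carbon-limited feed, pH 7 and dissolved oxygen around 30%. Limiting glucose curbs gluconate accumulation, while keeping nitrogen sufficient avoids diverting carbon into PHA.

Before scaling up, passage the winner for as many generations as the seed train and run will take, then plate it and count pale colonies. Nonproducers can quickly take over.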